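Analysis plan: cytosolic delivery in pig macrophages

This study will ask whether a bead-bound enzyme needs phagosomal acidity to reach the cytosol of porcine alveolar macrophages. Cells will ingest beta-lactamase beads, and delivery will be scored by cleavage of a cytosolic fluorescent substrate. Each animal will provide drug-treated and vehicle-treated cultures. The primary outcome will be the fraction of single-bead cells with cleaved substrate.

Bafilomycin and ammonium chloride will each be compared with vehicle, paired by animal. A bafilomycin comparison alone could mislead: in mouse MutuDCs, 0.5 µM can permit both slight acidification and saporin escape, whereas ammonium chloride removes the escape signal. That outcome is not consistent between laboratories or established for this species and cargo, so we will test for it.

Matched pHrodo bead time courses will be read against ionophore-clamped standards at neutral and approximately pH 6.5. Analysis will proceed once these are distinguishable. Any signal exceeding the neutral standard by more than replicate scatter will count as residual acidification.

Ammonium chloride will initially be used at the minimum dose giving a flat trace, subject to checks of enzyme release and substrate performance. A cargo dilution series will define the smallest detectable reduction in delivery.

Inhibition by ammonium chloride alone will not be taken as proof of a pH trigger, given possible effects on swelling, trafficking and release. Where delivery persists under mild acidity, we will exclude only a requirement for strong acidification. Where it persists at verified neutrality, we will declare acidification dispensable within our detection limits.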